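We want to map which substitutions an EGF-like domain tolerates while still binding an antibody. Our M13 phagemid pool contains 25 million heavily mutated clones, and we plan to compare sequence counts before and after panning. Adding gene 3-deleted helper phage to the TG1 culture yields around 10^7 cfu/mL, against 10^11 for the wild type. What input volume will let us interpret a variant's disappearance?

A variant's disappearance says something about binding only if it was present in the input. With N equally abundant clones, titer c and volume V, each averages cV/N copies. Here, 1 mL supplies 0.4 copies, so chance alone excludes about two-thirds. Reaching 400 copies would take a liter.

Now consider where c comes from. Superinfection requires F pili, and those pili also admit released phagemids. A harmful variant could therefore spread beyond its original cell and depress the whole culture's output. This account remains a hypothesis, but it suggests using producers without pili.

Such cells cannot be infected, so both genomes must arrive as DNA. Establish the helper plasmid in F-negative DH5alpha, then electroporate the library plasmids purified from helper-free TG1. Grow overnight at 32°C, selecting for both. Titering and recovery require infection, so they still use TG1.

Electroporation also samples the pool. With T transformants, a clone is missed with probability exp(−T/N), so 75 million retain about 95%. If the measured titer reaches 10^10 cfu/mL, 1 mL supplies about 400 copies. Sequence that packaged input as your baseline.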